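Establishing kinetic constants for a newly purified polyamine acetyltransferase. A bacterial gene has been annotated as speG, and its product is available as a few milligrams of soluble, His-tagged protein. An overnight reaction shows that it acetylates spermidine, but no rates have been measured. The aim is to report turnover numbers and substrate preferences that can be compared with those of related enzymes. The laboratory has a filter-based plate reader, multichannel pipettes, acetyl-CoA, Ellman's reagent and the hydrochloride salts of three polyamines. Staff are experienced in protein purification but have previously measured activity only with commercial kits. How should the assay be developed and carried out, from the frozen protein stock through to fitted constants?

Use a stopped Ellman's assay, establishing linear rates before varying substrate. Thaw the protein on ice, spin it, desalt away imidazole and reducing agents, and measure its concentration at 280 nm. Prepare neutralised polyamine stocks and frozen acetyl-CoA aliquots.

Keep the test polyamine in every enzyme dilution, using 4 mM initially and 0.4 mM in a 40× working stock. Preincubate at each test concentration until rates no longer change, counting the 10 µM carryover. Polyamine binds an allosteric site and appears to prime SpeG, so plain buffer can greatly understate catalytic efficiency. A new homologue may differ, so compare unprimed enzyme under identical conditions.

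Start with 50 µL reactions at 25 °C containing 50 mM Bicine at pH 8, 20 mM NaCl, 0.01% Triton X-100 and 2 mM polyamine. Initiate with 0.5 mM acetyl-CoA, stop with 50 µL of 6 M guanidine hydrochloride, and add 100 µL of buffered 0.5 mM Ellman's reagent. Read at 405 or 412 nm against identically treated CoA standards, including blanks without enzyme and without polyamine.

Try 0.1 to 100 nM enzyme for 1 to 10 minutes, seeking rates proportional to enzyme below 10% conversion.

Measure twelve concentrations of each polyamine, initially 10 µM to 10 mM, on three days. Double the acetyl-CoA to check saturation, and call the constants apparent if rates rise. Fit the Michaelis-Menten equation by nonlinear regression, or the Hill equation for sigmoidal curves. Report kcat per subunit, half-saturation, their ratio and any Hill coefficient, with uncertainties and assay conditions, including preincubation and order of addition. Check a tag-cleaved sample if possible before comparing with published enzymes, and note whether those were primed.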